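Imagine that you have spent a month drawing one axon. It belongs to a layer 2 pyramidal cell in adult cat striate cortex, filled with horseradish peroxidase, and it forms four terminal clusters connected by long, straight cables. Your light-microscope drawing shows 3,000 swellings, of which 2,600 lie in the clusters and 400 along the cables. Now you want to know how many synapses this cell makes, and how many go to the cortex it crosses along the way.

It is tempting to answer 3,000 and 400. But a mitochondrion can make an axon bulge too. Along those cables, only about half of the swellings are synaptic, and the rest have mitochondria without vesicles. Inside clusters, practically every swelling makes a synapse.

So do two multiplications. For the clusters, 2,600 times 1 is 2,600. For the cables, 400 times 0.55 is 220. Your total becomes 2,820, a modest change, but look at your second question. The raw count would have made that answer about 1.8 times too large. Apply the factor whether or not you see myelin.

Because the evidence comes from very little axon, try 0.4 and 0.7 as well. That gives 160 to 280 cable synapses, and the real uncertainty may be greater. Write down your size cutoff too, since the fraction probably depends on which tiny swellings you accept. You can check it by following a representative sample through serial electron micrographs, looking for vesicles and postsynaptic densities.

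Finally, remember that finding fewer synapses gives you no reason to call each one weaker.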